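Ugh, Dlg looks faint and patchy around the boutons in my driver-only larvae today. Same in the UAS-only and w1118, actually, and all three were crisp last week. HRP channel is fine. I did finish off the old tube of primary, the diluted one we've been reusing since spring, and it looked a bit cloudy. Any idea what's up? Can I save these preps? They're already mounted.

It's almost certainly the old primary. Cloudiness suggests microbial growth or precipitated protein, and months of reuse depletes the antibody anyway. All three genotypes fading together while HRP stays fine fits that well.

You can probably rescue the preps if they're in a glycerol-based mountant. Cut away the sealant, float the coverslip off in PBS, and wash the fillets three or four times for 15 minutes in PBS with 0.1% Triton. Block for 30 minutes in 5% normal serum, then incubate overnight at 4°C in freshly diluted anti-Dlg at your usual concentration. Wash, add secondary for two hours at room temperature, wash again and remount. Hard-set mountant needs a longer soak, possibly overnight, so try one slide first and don't prise the coverslip off.

Restained preps should do for morphology, and you can count boutons from HRP as they are. For Dlg intensity measurements, dissect new larvae and stain all genotypes together.

Include one freshly fixed w1118 fillet in the restain. If it's crisp and the old ones stay patchy, redo the dissections. If it's faint too, replace the secondary and fixative next. In future, keep reused primary at 4°C with 0.02% sodium azide, date the tube, and retire it after about three uses.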